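A developmental neuroscientist who sees two sister astrocytes touching naturally assumes a recent division. Yet such pairs stay common in mouse cortex after division has almost ended, probably because later sisters drift apart slowly or never. Counting them greatly exaggerates late proliferation.

Cell biologists can err in the other direction. Cultured fly cells swallow fluorescent dextran and start expelling it within minutes. The drug Latrunculin A slows both movements, so after long labelling, treated cells look normal. Both readouts depend on leaving as well as arriving.

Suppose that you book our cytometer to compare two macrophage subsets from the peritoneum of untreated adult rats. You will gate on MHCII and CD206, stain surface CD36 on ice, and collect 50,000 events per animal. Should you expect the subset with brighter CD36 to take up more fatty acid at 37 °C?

We wouldn't count on it. You would be predicting a flow from the occupants of one location, and anything that passes through quickly looks scarce there. Surface receptors correspond to the touching sisters or retained dextran, and internalization to separation or expulsion. A subset holding its receptor indoors could be wrongly labelled a poor consumer.

In naive mouse peritoneum, cold staining does give the reverse ranking. Small MHCII+CD206+ cells show less CD36 than large F4/80-high residents but take up more BODIPY C16. Trafficking is a plausible reason, since MHCII-high cells gain surface CD36 within 20 minutes at 37 °C. For rats, this is only a suspicion.

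For a forecast, try intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts, which all point correctly in mice. To settle it, give one million cells 5 µM BODIPY C16 in 200 µl RPMI with 0.5 mM BSA for 20 minutes at 37 °C. Wash twice cold, stain, and compare subsets within each rat.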